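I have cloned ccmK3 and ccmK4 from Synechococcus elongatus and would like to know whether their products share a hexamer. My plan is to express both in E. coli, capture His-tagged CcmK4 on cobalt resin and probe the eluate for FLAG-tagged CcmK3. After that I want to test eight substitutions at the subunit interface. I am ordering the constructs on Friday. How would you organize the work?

Most people would tag both C-termini, which CcmK proteins generally tolerate, and order the mutants immediately. Hold the mutants back, because tag position can decide whether you see mixing clearly. In the Synechocystis pair, C-terminally tagged CcmK4 appears to be proteolysed, and tagging the same end of both proteins weakens the partner signal. There, N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 is the right design. That rests on qualitative blots, so screen your species afresh.

1. Express each protein alone, tagged at either end, and check solubility and extra bands. Keep insoluble versions, since a partner may rescue them.
2. Co-express all four combinations of tag positions, giving each gene its own T7 promoter and terminator. Induce with 0.2 mM IPTG for three to four hours at 37°C.
3. Alongside them, co-express His-tagged and FLAG-tagged CcmK4 to show what efficient mixing looks like.
4. Choose the arrangement with intact, abundant bait and the strongest FLAG band, and build your eight substitutions there.

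Always check bait recovery, because an eluate without CcmK4 cannot establish incompatibility.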